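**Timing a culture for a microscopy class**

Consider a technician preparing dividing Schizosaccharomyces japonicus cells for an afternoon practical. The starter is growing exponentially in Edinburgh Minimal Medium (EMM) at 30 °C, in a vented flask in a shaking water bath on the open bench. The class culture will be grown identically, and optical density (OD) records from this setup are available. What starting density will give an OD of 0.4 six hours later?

Before scheduling from old records, ask whether they describe the conditions the cells will meet. With this species, particular care is needed when cultures move into strict anoxia. It grows there without supplied sterols, and can keep roughly its aerobic pace in EMM at 37 °C, but that success is not shared by every laboratory and the discrepancy is unexplained. For such work, try EMM in your own chamber at your working temperature, following an oxygen-free passage in EMM. If it fails, established choices are yeast extract with supplements or buffered, supplemented yeast nitrogen base.

A vented flask shaking on the bench receives oxygen throughout. The technician can therefore keep EMM and use the ordinary calculation.

First obtain μ, the slope of ln(OD) against time in hours, from the exponential part of the records. An exponential starter diluted into identical, prewarmed medium should show little lag, so:

starting OD = 0.4 × exp(−6μ)

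The volume of starter required is the final culture volume multiplied by the starting OD and divided by the starter's OD. Dilute accordingly six hours before class.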